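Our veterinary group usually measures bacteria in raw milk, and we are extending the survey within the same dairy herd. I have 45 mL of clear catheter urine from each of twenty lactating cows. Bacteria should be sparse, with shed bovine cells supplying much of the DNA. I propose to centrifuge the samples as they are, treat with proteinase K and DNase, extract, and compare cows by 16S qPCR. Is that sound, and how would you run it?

A hasty answer would copy the milk precautions and wrongly reject your first spin. Raw milk needs EDTA beforehand because its casein otherwise clots with the cells, and treating the pellet afterward can leave severalfold less signal following host depletion. Your samples are urine, which contains no casein. Centrifuge them directly, as you proposed.

1. Keep the samples cold and process them promptly. Carry a sterile saline blank through every step, ideally after passing it through an unused catheter.
2. Pellet each 45 mL at 13,000 × g and 4 °C for 20 minutes. Leave 1 mL behind, resuspend in it, and spin for a minute at 16,000 × g. Retain the bottom 100 µL with the sediment.
3. Mix in 880 µL quarter-strength Ringer's solution and 20 µL proteinase K at 20 mg/mL. After 30 minutes at 55 °C, collect the cells at 5,000 × g for five minutes and remove the liquid.
4. Give the pellet 10 U DNase I in 100 µL of buffer containing magnesium. Allow 20 minutes at 37 °C, then stop the reaction with 10 minutes at 85 °C.
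5. Open the bacteria with lysozyme plus mutanolysin for half an hour and proteinase K for another half hour. Finish with bead-beating and column purification, eluting every sample in the same volume.
6. Run 16S qPCR with a standard curve, the blanks and a tenfold dilution of each extract. At full efficiency, that dilution should add about 3.3 cycles, and a much smaller shift suggests inhibition or a signal near background.
7. Multiply copies per reaction by elution volume divided by template volume, then divide by 45 to obtain recovered copies per millilitre.

These depletion settings are borrowed from milk, so test a few divided urine samples with and without depletion to see whether you lose bacterial signal. Report any sample that overlaps the blanks as indistinguishable from background.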